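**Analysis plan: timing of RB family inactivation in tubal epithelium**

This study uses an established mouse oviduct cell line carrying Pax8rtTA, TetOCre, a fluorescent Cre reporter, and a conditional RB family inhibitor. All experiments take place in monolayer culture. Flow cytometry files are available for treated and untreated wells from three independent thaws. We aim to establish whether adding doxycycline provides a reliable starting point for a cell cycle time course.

Cre recombination is irreversible, so stray activity matters most wherever the mutation promotes growth. In intact mice, this driver recombines untreated thymic epithelium despite a clean oviduct, and RB family inactivation makes that lethal. Animal validation therefore includes untreated thymus and other vulnerable organs.

Our cultures contain only oviduct cells, so the standard comparison is sufficient. For each thaw, we will divide reporter-positive cells by all live single cells and compare passage-matched treated and untreated wells. We will proceed if treatment gives strong labeling and untreated labeling is negligible.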